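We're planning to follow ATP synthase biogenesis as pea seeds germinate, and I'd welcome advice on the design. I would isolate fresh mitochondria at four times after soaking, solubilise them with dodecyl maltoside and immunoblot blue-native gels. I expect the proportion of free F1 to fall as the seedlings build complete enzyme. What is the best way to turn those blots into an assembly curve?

Before drawing a curve, check whether the electrophoresis contributes to your free F1. Blue-native gels show such a band in some dodecyl maltoside extracts of frozen mammalian material, probably because Coomassie G-250 strips some F1 from Fo. Fresh pea mitochondria may behave differently, so treat this as a risk to test. If it does occur, your curve would understate assembly, and repeating the same blots would not expose the error.

1. Pick a time point with a visible F1 band and divide one extract into two aliquots. This matters most, because separate preparations could differ for reasons unrelated to the gel.
2. Assign one aliquot to your normal blue-native run and the other to a simultaneous high-resolution clear-native run.
3. Take over the clear-native procedure as a whole. It uses no Coomassie, and its cathode buffer carries a mixture of anionic and neutral detergents. The aliquot needs one-tenth volume of 50% glycerol plus one-tenth volume of 0.1% Ponceau S.
4. Put 5–10 µg of protein, the same for each method, on 3–12% gradient gels with a 3% stacking layer.
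5. Blot both for the F1 alpha subunit, the plant counterpart of ATP5A, with an antibody that recognises it in pea. Antibodies against Fo cannot report free F1.
6. For each blot, divide the intensity of free F1 by that of the holoenzyme.

If the values agree, the band points to the mitochondria themselves or to their preparation. You can then keep your blue-native protocol, hold extraction conditions constant and plot the ratio against time. If the clear-native value is lower, blue-native conditions are likely adding to the band, so try clear-native PAGE first for the entire germination series.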